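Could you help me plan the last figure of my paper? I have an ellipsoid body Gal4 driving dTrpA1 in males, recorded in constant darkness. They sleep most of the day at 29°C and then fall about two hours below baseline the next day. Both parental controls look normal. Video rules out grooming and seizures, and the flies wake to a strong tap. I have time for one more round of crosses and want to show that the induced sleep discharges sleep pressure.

Spend that round on tsh-Gal80. Your video and taps support calling the state sleep, but they don't locate the cells behind either change. If your driver also labels the ventral nerve cord, as many do, the brain could be supplying the sleep and the cord the two-hour deficit.

Set up the driver against UAS-dTrpA1 alone and against UAS-dTrpA1 plus tsh-Gal80, which blocks Gal4 in the cord. You will need each single-transgene control both with and without Gal80.

In parallel, make the equivalent GFP reporter crosses and dissect brains and cords. With acquisition settings unchanged, you want Gal80 to erase cord signal and spare the ellipsoid body cells. Residual cord signal or a dimmed target makes the behaviour ambiguous, and a tsh-expressing target rules this approach out.

Stay with males in darkness, and load every genotype in the same run. Record baseline at 22°C, give 24 hours at 29°C, and follow recovery for a full day or longer.

Score the warm day and the recovery day independently as (experimental − experimental baseline) − (control − control baseline). For each, test whether Gal80 changes the effect, for example through the genotype-by-Gal80 interaction on the change scores. A deficit that merely becomes nonsignificant is not enough.

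Should the males sleep as much as before but lose the deficit, report brain-induced sleep and a separate aftereffect requiring tsh-expressing cells, and drop the pressure claim. If induction weakens too, a smaller real rebound could explain the change. Should both phases persist, your model stays viable, though unproven. Should both disappear, the ellipsoid body alone cannot be credited with either.

Naming the region will eventually take drivers that share your off-target cells but miss the ellipsoid body. Don't substitute Cha-Gal80, which can wipe out both phases without separating them. Evidence for this kind of split is slim, so your rebound may well be real.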